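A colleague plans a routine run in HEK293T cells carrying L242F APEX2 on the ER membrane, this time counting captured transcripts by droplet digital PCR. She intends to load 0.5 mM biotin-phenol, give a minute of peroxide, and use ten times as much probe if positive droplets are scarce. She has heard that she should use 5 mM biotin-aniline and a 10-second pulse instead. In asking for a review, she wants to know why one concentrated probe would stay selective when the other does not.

The reason is unsettled, but the difference itself is clear. In these cells, 0.5 mM probe limits how much RNA is recovered. Either probe gives more at 5 mM. Biotin-phenol also brings substantially more off-target RNA at that dose, and biotin-aniline does not. Her fallback would therefore add positive droplets at the expense of specificity, since digital PCR counts whatever the beads collect.

APEX2 turns both probes into short-lived radicals. Those from biotin-aniline may be quenched before they travel far. Alternatively, biotin-phenol may just produce more radicals, in which case a middling dose of it might also serve. She need not settle this, because concentrated biotin-aniline works on either account.

The short pulse is enough, as 10 seconds gives nearly the yield of a minute and preserves specificity.

She should keep her droplet assays and revise the labeling. Load 5 mM biotin-aniline for 30 minutes at 37°C, then apply 1 mM hydrogen peroxide for 10 seconds. Quench three times with 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox, and extract immediately for streptavidin capture.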